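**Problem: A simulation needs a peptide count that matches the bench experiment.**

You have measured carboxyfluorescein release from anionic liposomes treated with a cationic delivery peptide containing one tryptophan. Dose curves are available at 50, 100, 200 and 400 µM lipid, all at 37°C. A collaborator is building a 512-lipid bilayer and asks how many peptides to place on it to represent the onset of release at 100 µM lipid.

**Diagnosis.** The count is 512x, where x is bound peptide per lipid, and release curves alone cannot establish x. Fitting equally effective doses P against lipid concentration L with P = x(L + W/K), where W is 55.3 M water, yields only apparent values of x and the partition coefficient K. Even an excellent fit can put K severalfold above the tryptophan-derived value, which would overcrowd the simulated membrane. This gap is not established across peptides, so measure binding instead of applying a correction.

**Remedy.**

1. Make dye-free mixtures bracketing the onset dose and 100 µM lipid. Use the concentrations present during incubation, before any dilution, with the same buffer, temperature and timing.
2. Record complete emission spectra with stirring and 280 nm excitation, remembering that equilibration can take an hour. Subtract matching liposome blanks.
3. Fit a known concentration of peptide in buffer to a log-normal band, expected near 355 nm.
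4. Fit each mixture to two log-normal bands. Lock the free band's position and width to the reference. Release its amplitude and all three bound-band parameters: amplitude, position and width.
5. Divide the sample's free-band amplitude by the reference amplitude and multiply by the reference concentration to obtain free peptide, F.
6. Calculate x = (P − F)/L and, if wanted, K = xW/F.
7. Interpolate x at the onset condition and round 512x to a whole number. Do not borrow K from a distant condition, since it can vary non-monotonically with both peptide and lipid.

**Before sending the count.** Look for a blue-shifted bound band, around 330–335 nm if the tryptophan is buried. Reject any x outside zero to P/L, and test these mixtures for aggregation by dynamic light scattering. If the emission does not shift on binding, this remedy cannot supply the count and you need another binding assay.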